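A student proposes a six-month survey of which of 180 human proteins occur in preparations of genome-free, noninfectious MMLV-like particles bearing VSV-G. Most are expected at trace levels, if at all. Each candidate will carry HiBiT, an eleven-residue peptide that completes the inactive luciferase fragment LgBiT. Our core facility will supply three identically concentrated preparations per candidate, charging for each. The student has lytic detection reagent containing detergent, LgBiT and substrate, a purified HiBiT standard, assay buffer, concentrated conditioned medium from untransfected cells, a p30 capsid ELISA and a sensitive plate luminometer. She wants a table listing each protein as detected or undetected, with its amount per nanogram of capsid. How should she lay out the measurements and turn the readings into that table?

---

The obvious layout reads each preparation in lytic reagent, subtracts conditioned medium, converts light to HiBiT and divides by p30. Its soundness depends on what else reaches the well.

Producer cells release particles, vesicles and free protein, and concentration carries some of each forward. That would undermine a claim of packaging, but the question is only occurrence in preparations, so extra purification is unnecessary. Detergent opens the membranes, making access to the tag a lesser concern, and the ELISA accounts for particle yield.

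LgBiT then meets everything in the lysate. It is known to have slight activity without HiBiT, and concentrated protein or lipid could alter that background, or a viral peptide could weakly complement it. Every candidate well contains abundant Gag, VSV-G and material released by transfected cells. Neither buffer nor untransfected conditioned medium reproduces this mixture. Whether it adds light is unknown, but even a small increment matters when most true signals are traces. It would recur in all three preparations and could scale with capsid, making absent proteins look reproducibly present at similar amounts per nanogram.

The blank must therefore be particles made identically with no HiBiT. Before ordering the survey, she should buy several independent preparations of these, about six, and read them across the expected p30 range beside buffer and conditioned medium. The cost is small against 540 candidate preparations.

Each survey plate should then carry candidates at matched p30, untagged particles at that same input, and the HiBiT standard diluted into untagged particles, so that the curve shares any quenching. She subtracts the untagged signal, converts the remainder to moles and divides by nanograms of capsid in the well.

A protein is listed as detected when all three preparations exceed the untagged mean by three standard deviations, calculated between independent blank preparations. Its entry gives the mean amount and spread. Every other protein is listed as undetected, with the detection limit per nanogram in place of a zero.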